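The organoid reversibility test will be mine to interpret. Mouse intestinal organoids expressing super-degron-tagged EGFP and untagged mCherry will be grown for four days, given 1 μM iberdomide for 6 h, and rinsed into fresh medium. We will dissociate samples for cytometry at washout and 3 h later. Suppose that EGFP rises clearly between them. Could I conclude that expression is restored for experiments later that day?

I would be using the beginning of a rebound to vouch for its persistence, after what may be a very large excess of drug. Under those conditions an effect can ease and then reassert itself, possibly because some compound never left.

Cultured mouse lines show just this after 0.1–1 μM iberdomide: the reporter is up at 3 h and down again at 6 h. The cause isn't established, and for organoids it is only a suspicion. Still, my two samples would look encouraging either way, and we might spend the evening studying supposedly restored cells that were losing the protein. I could claim an early rise and nothing more.

In those lines, lowering the dose succeeds where a second wash reportedly fails. About 10 nM removes EGFP nearly as quickly and lets around 70% return by 3 h and remain at 24 h. I'll compare 1, 3, 10 and 30 nM with the planned dose, include rinsed vehicle organoids, and add 6 and 24 h harvests. We'll use the lowest dose that depletes sufficiently and maintains its 3 h recovery at both later times.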